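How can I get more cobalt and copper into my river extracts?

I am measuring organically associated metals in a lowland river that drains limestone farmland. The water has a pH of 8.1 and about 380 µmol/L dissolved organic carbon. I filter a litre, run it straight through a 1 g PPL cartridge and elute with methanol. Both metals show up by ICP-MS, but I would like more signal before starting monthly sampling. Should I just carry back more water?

First try bringing the filtrate to pH 2 with trace-metal-grade HCl before loading. At pH 8.1, most organic ligands are charged and escape the cartridge, taking their metals along. Protonating them improves carbon retention about fourfold, which outweighs the complexes that acid breaks. Copper per unit carbon halves, so expect twice the copper. Cobalt per unit carbon hardly moves, so expect four times the cobalt. Confirm this with replicates at both pH values, and report metal extractable by PPL at pH 2. The copper gain vanishes by mid-estuarine salinity.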